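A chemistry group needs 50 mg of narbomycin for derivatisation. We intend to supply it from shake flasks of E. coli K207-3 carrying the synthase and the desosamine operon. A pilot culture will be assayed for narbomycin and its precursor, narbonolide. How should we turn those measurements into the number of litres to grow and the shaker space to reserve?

The volume required is V = m/(M × r × G), where m is the target mass, M the molar mass, r the purification recovery and G the molar narbomycin titre. The strain you choose can change G by an order of magnitude, so settle that first.

Let A be residual narbonolide, and let B be the molar titre of an empty-vector control lacking the sugar operon. Grow both under the same selection, use separate standards, and check recovery and cell density. Conversion is f = G/(G + A), and retained output is q = (G + A)/B. Therefore G = B × q × f.

The pilot alone cannot reveal q. Even at f = 1, the desosamine operon can bring q down to about 1/30. Inactivating rmlC, wecD, wecE, vioA and vioB, whose pathways share its TDP-sugar precursor, restores q to roughly 1/3. Since V varies inversely with q, you then need about a tenth as many flasks.

If B is tiny, or both q and f are near one, seek savings through the synthase. If q is small, test the deletion strain against its parent, and book shaker space using the higher measured G.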